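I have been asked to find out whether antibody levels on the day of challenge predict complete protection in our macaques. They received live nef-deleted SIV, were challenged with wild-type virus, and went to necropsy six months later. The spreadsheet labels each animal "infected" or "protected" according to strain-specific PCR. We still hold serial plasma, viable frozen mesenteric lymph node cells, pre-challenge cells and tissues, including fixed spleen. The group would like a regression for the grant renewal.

These labels arise from whatever viral nucleic acid was present when someone took a sample. An animal that blocked infection and one that quickly suppressed it can both test negative. If I pool them, my supposed predictor of complete protection could really be a predictor of control. I need better labels first, and Nef can supply them, since only the challenge virus makes the whole protein.

1. I will confirm that the vaccine's deletion is unrepaired, then review both strains' PCR results for serial plasma, tissue DNA and cell-associated RNA. An anti-p27 boost supports overt infection, although flat titres clear nobody.

2. I will look for memory in the node cells, using only Nef peptides the vaccine cannot encode. That means 15-mers overlapping by 11, at 5 µg/ml for about 14 hours, with costimulation and a secretion inhibitor. The panel is CD3, CD4, CD8, IFN-γ, TNF-α and IL-2.

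3. For each cytokine combination, I will subtract the medium-only percentage from the stimulated percentage. My cutoff starts at 0.01% and rises if events are few or negative controls exceed it. I should request cells from unchallenged vaccinees to run beside our pre-challenge samples.

4. I will have spleen stained for wild-type Nef and scored blind against uninfected, vaccine-only and challenge-only sections. Even diffuse staining matters. Unstained animals still need the T cell assay, because memory can outlast antigen.

5. I will relabel everyone. Confirmed challenge viraemia means overt superinfection. Without viraemia, reproducible Nef responses, staining or trace challenge nucleic acid mean probable controlled or cleared infection. Valid negatives throughout, with no boost, mean no evidence of infection. Otherwise negative animals with missing or borderline results are indeterminate.

The regression must keep the probable group separate. These assays have unknown sensitivity and specificity, so I will check whether the conclusion survives dropping calls based on one assay. Even my wholly negative group cannot be described as having proven sterilising immunity.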